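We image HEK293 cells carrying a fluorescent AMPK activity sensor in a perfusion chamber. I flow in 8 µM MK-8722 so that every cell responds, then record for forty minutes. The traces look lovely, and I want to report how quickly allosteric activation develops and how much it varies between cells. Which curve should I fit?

An AMPK sensor reports kinase activity whether drug binding or rising AMP caused it. At several micromolar, MK-8722 can supply both by disturbing energy metabolism, so your rates and variability may partly describe stress.

Before fitting anything, image a series from 0.1 to 10 µM and blot matched dishes. Keep the smallest dose that strongly phosphorylates ACC while leaving AMPK Thr172 close to vehicle, probably no more than 1 µM. Treat climbing Thr172 as a reason to check respiration. Then record new traces at that dose and fit those.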